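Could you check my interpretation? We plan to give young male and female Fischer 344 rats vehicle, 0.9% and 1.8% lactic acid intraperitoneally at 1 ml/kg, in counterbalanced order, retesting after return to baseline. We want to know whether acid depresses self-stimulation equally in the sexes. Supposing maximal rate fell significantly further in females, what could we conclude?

Giving unlike groups one challenge can mislead when the comparison assumes that both are equally affected. In analgesic tests on this strain, females can need just 1.8% to match males at 5.4%, and limited evidence suggests that 5.4% can leave females depressed two weeks later. Those tests call for calibration within each sex.

You, however, are measuring sensitivity itself, and both your concentrations are tolerable. Adjusting them to equalise the effect would erase your answer. Reports from different laboratories conflict, and your design is the right check.

You could conclude that your females are more sensitive on this measure, though not why, or that they feel more pain. Keep the concentrations identical, subtract each rat's post-injection maximal rate from its pre-injection rate, and test the sex-by-concentration interaction.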